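A microbiologist whose search finds a gene in one species will reasonably trust its negatives in a close relative. Nevertheless, a database screen can detect *ail* in *Yersinia pseudotuberculosis* and miss it in *Y. enterocolitica*, probably through sequence divergence. A positive control vouches only for the version that it contains.

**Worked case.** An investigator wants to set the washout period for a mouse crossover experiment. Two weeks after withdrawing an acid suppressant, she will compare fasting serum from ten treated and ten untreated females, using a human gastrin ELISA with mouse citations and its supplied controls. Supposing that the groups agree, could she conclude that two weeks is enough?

Her controls and specimens come from different species, so the test could pass on the former while overlooking the latter. Human gastrin stands where the relative's gene stood. If mouse gastrin registers poorly, a lingering elevation will resemble recovery, and the washout will be too short.

Agreement alone is therefore inconclusive. A human ELISA published for mice can miss frank hypergastrinaemia, although recognition, sensitivity and serum background all remain possible explanations. Along with spike and dilution checks, she should assay about four mice still under sustained, verified proton pump inhibition and four matched normals. Clear separation of the expected size would let her interpret the washout comparison. Otherwise, she should repeat it on unthawed serum with a radioimmunoassay validated in mice.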